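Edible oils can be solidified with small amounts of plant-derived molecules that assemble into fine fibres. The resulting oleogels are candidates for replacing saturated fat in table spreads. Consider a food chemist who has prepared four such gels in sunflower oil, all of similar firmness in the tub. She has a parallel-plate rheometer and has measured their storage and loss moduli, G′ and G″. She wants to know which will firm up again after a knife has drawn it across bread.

Most people would first strain each gel until G″ exceeds G′, perhaps at 50% or 100%, and watch the stiffness return. This can greatly overstate healing. A fibrillar gel may flow at dozens of times its crossover strain and recover almost completely, yet lose most of its stiffness after several hundred percent. The likely reason is that moderate yielding leaves fibres able to reconnect, while severe deformation breaks them. A knife spreading a thin layer goes far beyond 100%, and the step-strain test must do so too.

Begin with amplitude sweeps at 1 Hz from 0.01% to 1000%, and select a probe strain within every gel's linear region, usually 0.01–0.1%. Load fresh material and wait for a steady modulus, G′₀. Impose 100% strain for 3 minutes, followed by 30 minutes at the probe strain. Continue with 200%, 300% and so on to 700%. If recovery is already poor at 100%, add lower strains.

Express each recovery as 100 × recovered G′ / G′₀. Using the preceding cycle as the denominator makes a large cumulative loss look like several small ones.

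Next, separate amplitude from shear history by testing fresh samples at 100%, 700% and the strain that left about half the modulus. Use three or four cycles, initially with 10 minutes of breaking and 50 minutes of recovery. Keep the probe and timings identical, allowing all samples longer if G′ is still climbing. Look for edge fracture or expelled material, and repeat poor results with roughened plates or another gap to check for slip.

Report both mild and severe recovery with strains and durations, favouring the severe result for a spread. The crossover itself does not predict healing. This guidance rests on few gels, so 700% is a provisional upper limit, and the fresh-sample runs establish how much amplitude matters for a particular oleogel.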